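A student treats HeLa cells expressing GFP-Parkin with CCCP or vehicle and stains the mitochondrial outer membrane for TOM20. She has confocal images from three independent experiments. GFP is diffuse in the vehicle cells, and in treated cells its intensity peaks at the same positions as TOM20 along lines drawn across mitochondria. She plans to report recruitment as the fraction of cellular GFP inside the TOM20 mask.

**What would a hasty verdict against her measurement get wrong?**

It would assume that CCCP always makes overlap unreliable. Overlap misses recruitment when protein collects beside mitochondria, as Ral GTPases tend to after this drug.

**Which observation settles the matter here?**

The Parkin and TOM20 peaks coincide, so the mask captures the recruited protein.

**How should she proceed?**

She should continue as planned. After subtracting cell-free background, she divides summed GFP inside the mask by summed GFP in the whole cell, then compares treatments using each experiment's mean.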